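Optical density is meant to track bacterial growth through increasing cloudiness. In brown wood hydrolysate, however, cells can lighten the liquid, probably by degrading its components. Lost colour cancels gained cloudiness, and an uninoculated blank misses the change. In general, a process that erodes its own background hides its progress from any blank in which it never runs.

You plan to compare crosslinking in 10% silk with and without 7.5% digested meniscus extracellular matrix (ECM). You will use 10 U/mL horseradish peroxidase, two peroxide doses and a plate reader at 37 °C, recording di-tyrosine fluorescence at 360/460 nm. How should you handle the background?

Match the parts:

| Culture | Gel |
|---|---|
| Rising cloudiness | New di-tyrosine |
| Fading colour | Fading ECM fluorescence |
| Uninoculated blank | No-peroxide control |
| Growth underestimated | Crosslinking possibly underestimated |

The particulars must be memorised. ECM fades for about ten minutes with both reagents present, and more peroxide deepens the loss, possibly by oxidative damage. A pre-peroxide baseline misses it too.

Cells can be spun out to reveal each culture's own background, but crosslinks cannot, so you need separate wells. At each peroxide dose, run ECM alone, silk alone and the blend, all with enzyme, reading at least every five minutes. Zero ECM at the end of its dip and note the drop. Zero the others at the start. Compare the blend with the summed components, remembering that silk may soften the dip or crosslink with ECM, so the two need not agree.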